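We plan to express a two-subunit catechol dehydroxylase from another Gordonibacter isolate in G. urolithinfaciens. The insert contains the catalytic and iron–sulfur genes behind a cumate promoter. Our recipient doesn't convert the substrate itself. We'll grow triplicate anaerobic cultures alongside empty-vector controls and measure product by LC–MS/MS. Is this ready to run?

The host's resident dehydroxylases might seem a source of false positives, but yours doesn't act on this substrate. I did pause over an insert consisting solely of structural genes, since a protein that relies on dedicated neighbours can arrive in a new cell unable to work. That happens with Eggerthella's dopamine enzyme in this host. It needs five accessory genes, some with quite unlikely annotations, probably to produce and support it, so one transfers its whole co-induced cluster.

That difficulty requires an enzyme that depends on partners the recipient cannot provide. Yours is the two-subunit Gordonibacter type, going into Gordonibacter, and enzymes of that class can be expressed without bringing those accessory sets along. Your design is the normal one for them.

Go ahead with the two genes. Induce with cumate, add substrate, and compare product with the vector controls as planned.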